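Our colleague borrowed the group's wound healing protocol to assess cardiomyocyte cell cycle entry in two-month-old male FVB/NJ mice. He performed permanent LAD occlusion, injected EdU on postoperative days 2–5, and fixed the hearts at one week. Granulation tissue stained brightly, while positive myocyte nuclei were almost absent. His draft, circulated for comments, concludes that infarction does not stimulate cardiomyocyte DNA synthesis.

The conclusion is premature because dosing stopped about a week before the expected myocyte peak, and EdU does not linger. Such early injections miss around nine tenths or more of peak labeling. He should repeat with 200 µg intraperitoneally once daily on days 12–15, fixing on day 17. Even then, only about one border cardiomyocyte nucleus in 200 and one infarct cardiomyocyte nucleus in 50 will label, so he must score thousands, keeping the zones separate. Support for these exact days is modest, and flanking four-day windows would test them.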